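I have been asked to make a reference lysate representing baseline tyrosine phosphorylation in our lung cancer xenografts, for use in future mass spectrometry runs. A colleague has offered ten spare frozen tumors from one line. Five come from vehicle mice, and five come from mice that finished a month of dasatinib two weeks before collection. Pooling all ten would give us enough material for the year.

I will pool only the vehicle tumors. Two weeks is ample for plasma clearance, but prolonged dasatinib can depress phosphorylation of Src family kinases, their substrates and other targets for one to three weeks, even in growing tumors. Mixing everything could set our baseline too low.

The evidence is sparse and comes from breast models, so I will check separate aliquots. After correcting loading with immunoprecipitation supernatant medians, I will calculate log2(treated / average vehicle) per site. Consistently negative values at those targets would mean that signaling had not recovered.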